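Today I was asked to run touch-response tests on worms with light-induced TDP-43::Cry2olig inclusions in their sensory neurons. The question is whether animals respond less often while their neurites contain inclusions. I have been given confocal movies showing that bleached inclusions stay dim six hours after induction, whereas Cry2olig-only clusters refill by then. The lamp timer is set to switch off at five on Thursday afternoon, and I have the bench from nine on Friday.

First I must shift the illumination so that it ends on Friday morning, then test within six hours. Those movies show only slow exchange. Such inclusions can dissolve after roughly twelve dark hours, so a sixteen-hour gap would probably leave mostly nuclear signal. Reports differ between labs, and that timing is loosely established, so I will measure ours. I will count neurite inclusions in separate cohorts at 0, 1, 6, 12, 16 and 24 hours, subtract age-matched dark counts, and keep testing where little has been lost. Siblings imaged on Friday will confirm that inclusions remain.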